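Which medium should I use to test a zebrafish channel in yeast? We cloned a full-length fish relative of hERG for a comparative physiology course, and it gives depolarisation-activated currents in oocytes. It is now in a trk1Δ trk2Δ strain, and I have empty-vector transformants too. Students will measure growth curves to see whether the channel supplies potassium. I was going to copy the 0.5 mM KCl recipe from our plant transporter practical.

Pick a concentration just under the one that lets your empty-vector cells grow. Channels opened by depolarisation probably stay mostly closed in yeast, so 0.5 mM could starve cells carrying a perfectly good one. Human hERG needs roughly 5–10 mM KCl, although experience varies among labs and your fish channel may differ. Check before the course by growing both strains at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM. Use the level giving the channel its biggest repeatable growth-rate advantage while the vector barely grows.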